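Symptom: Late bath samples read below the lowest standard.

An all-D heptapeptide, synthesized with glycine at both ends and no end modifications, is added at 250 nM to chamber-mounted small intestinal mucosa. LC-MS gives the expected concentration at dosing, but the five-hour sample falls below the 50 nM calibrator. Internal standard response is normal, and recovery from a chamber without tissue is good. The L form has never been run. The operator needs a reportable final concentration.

Likely cause: The tissue is removing the terminal glycines. These have no mirror-image form and can be cleaved even next to D-residues, so an "all-D" label does not justify a narrow calibration range.

Remedy:

1. Budget for a half-life only about double the L form's. With no L data, start from 80 minutes.

2. Multiply the dose by 2^(−t/half-life). At 300 minutes this predicts about 19 nM. Using 40 and 160 minutes brackets it between roughly 1 and 70 nM.

3. Extend the standards down to about 1 nM, and make sure that level is measurable once quenched.

4. Search for products missing either glycine or both. Any of them could dominate, whichever an L comparator might yield. Their appearance as the parent falls helps distinguish cleavage from uptake or adsorption.

Verification: This behavior has not been seen consistently across laboratories, and rates depend on tissue condition and area per bath volume. Collect five or six points within 160 minutes, regress the natural log of concentration on time, and take −0.693/slope as your own half-life. Inspect for curvature before extrapolating.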